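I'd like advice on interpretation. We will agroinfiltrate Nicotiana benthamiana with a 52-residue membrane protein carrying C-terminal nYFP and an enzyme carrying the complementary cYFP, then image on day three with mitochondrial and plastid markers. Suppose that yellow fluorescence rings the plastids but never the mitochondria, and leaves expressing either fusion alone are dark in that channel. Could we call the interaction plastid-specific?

Most people would ask about plastid autofluorescence, which your dark single-fusion leaves would exclude. My concern is that you would be inferring absence from one construct that is mostly tag. An appendage can block one working surface while sparing another. In DNA-binding assays, a tag tolerated by a whole protein can impair a shortened version, probably by covering a backup contact, and the deletion gets the blame.

Similarly, your 18 kDa fragment might conceal a mitochondrial targeting signal while leaving plastid delivery intact. You would then credit the protein with a specificity that the tag created.

You could claim only that this pairing gives signal at plastids, because the reciprocal one can also fluoresce and reveal another organelle. Swap the fragments and image both pairings side by side against both markers. Tag the small protein's N-terminus as well, and vary the inoculum from a starting OD600 of 0.1 per strain. Before ruling out mitochondria, look for the untagged protein there by immunolocalization.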